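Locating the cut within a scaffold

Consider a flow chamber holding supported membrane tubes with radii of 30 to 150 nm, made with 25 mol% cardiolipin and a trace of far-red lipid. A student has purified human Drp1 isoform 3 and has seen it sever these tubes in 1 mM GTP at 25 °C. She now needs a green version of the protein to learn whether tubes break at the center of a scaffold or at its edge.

Most people would attach Alexa 488 maleimide, add unlabeled Drp1 and confirm severing. However, this labeling can wipe out lipid-stimulated GTPase activity while the unlabeled protein keeps cutting, leaving active scaffolds poorly marked.

Instead, start with the probe alone. It must remain on tubes washed after ten minutes, and its GTPase rate with cardiolipin liposomes, divided by its basal rate, must clearly exceed one. Include wild type for comparison.

BODIPY-FL iodoacetamide can preserve stimulation but may aggregate Drp1. GFP handicaps either terminus, although C-terminal mEGFP mixed equally with unlabeled protein can serve. Reports conflict, so test both ends yourself.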